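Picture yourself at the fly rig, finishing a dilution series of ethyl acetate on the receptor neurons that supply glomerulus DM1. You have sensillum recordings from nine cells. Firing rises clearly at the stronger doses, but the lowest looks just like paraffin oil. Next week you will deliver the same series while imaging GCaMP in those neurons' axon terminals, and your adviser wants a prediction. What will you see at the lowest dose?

You should expect that a small signal may well appear. An extra spike disappears in one cell's spontaneous firing, but the microscope collects that increment from dozens of axons on every puff. Averaging your recordings gives you nine neurons, while imaging a few flies gives you hundreds.

So treat the flat recording as an upper bound. Choose a plausible rate increase, Δr, from its confidence interval and your dose-response curve. Then calculate detectability, d′ = Δr√N/σ, where N counts axons and σ is the standard deviation of firing rate across trials. With thirty-six axons, a single-cell value of 0.4 becomes 2.4. Shared fluctuations and optical noise will reduce that, but need not erase it.

If the next dose up clearly drives spikes, predict a response. Measure ΔF/F over the whole glomerulus, average repeats within each fly, and check that it beats oil and grows with dose. Do check, because direct evidence for this advantage is narrow.

And if you later test a treatment, keep your electrodes. Terminal calcium can shift while firing stays put, so claims about receptor sensitivity need both curves.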